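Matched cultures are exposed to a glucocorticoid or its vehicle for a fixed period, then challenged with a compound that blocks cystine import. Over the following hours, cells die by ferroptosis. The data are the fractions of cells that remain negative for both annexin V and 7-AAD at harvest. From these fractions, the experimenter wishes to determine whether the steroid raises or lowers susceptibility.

Let h(t) be the death rate among surviving cells. Without growth or cell loss, the viable fraction is S(t) = exp[−H(t)], where H is h integrated from inducer addition to time t. Dividing the two groups gives

R(t) = S_steroid(t) / S_vehicle(t) = exp[H_vehicle(t) − H_steroid(t)].

The death rate depends on both antioxidant defense and available ferrous iron. Steroid-induced glutathione loss raises it early, making R less than 1. If receptor-driven ferritin induction restricts iron enough, the steroid group's rate later falls below the control rate. Once that accumulated advantage exceeds the early deficit, R passes 1, although no dead cell has recovered. An early R therefore cannot fix the direction of a later one.

It follows that R must be calculated within each replicate at successive times, from death onset through extensive control death. Reversal requires a treatment-by-time interaction and effects on both sides of 1. Both influences on the rate also need measuring, so assay glutathione, ferritin and labile iron in each phase.

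Such crossing is established only for dexamethasone and erastin in one tubular line. Check it in your cells, and test the still correlative iron explanation by iron repletion.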